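A neuroscientist would expect a thalamic Cre driver to confine cell ablation to the thalamus. However, Slc6a4-Cre also faintly labels deep cortical neurons in newborn mice, and ablation at that age depletes them too, probably directly.

Chromatin researchers likewise map the silencing complex HUSH through its subunit MPP8. Because MPP8 also binds without HUSH, its signal can rise where the complex is being lost. Each tool reaches beyond the thing it is named for.

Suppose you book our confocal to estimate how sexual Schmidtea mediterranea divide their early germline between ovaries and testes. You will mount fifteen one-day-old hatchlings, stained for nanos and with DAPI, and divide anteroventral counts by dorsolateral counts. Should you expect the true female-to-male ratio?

One label is defining identity in two places, and wherever other cells share it, they are added to the intended population. Like the Cre driver or MPP8, nanos has a wider reach than its reputation. Which side suffers is a particular fact about these animals: expect a false tilt toward female.

About 60% of anteroventral nanos-positive cells lack piwi-1 and are probably somatic, whereas essentially all dorsolateral ones express it. Your ratio will be roughly 2.5-fold too high.

Bring samples with nanos and piwi-1 in separate channels. Do not substitute klf4l, which marks about 56% of female but 98% of male germ cells and would reverse the bias. Calculate the ratio from nuclei surrounded by both nanos and piwi-1 in individual sections.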